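A test timed for quick responders will fail slow ones that are perfectly capable.

In rat brain slices, the capacity to weaken synapses develops over hours after cutting, and aged tissue takes longer. Old slices look deficient at four hours, yet nearly match younger ones at six. The reason is uncertain.

Similarly, certain mutant mice seem beyond help when given an embryo implantation signal on the standard day. Their weak progesterone response delays the uterus, and the same injection works a day later. Each system must be judged when it is ready.

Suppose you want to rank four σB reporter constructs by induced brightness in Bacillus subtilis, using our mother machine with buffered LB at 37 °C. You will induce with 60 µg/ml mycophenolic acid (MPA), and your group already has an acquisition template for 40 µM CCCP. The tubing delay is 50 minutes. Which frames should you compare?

The inducer has changed while the old timetable remains at hand, and an early reading understates anything still rising. MPA-treated cells correspond to the aged slices and the delayed uterus. On a CCCP template, all four constructs would look dim, and you might discard good ones.

Here the lag belongs to the compound, so even healthy cells need the wait. CCCP produces half-maximal fluorescence in about 20 minutes and then subsides. MPA takes about 190 minutes and holds its level, probably lagging because its action is indirect.

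Please book at least 10 hours of imaging after arrival for your first run, switching the pump 50 minutes early. Take frames every 10 minutes and find when each construct stays above 90% of its rise. Rank them on four to six flat frames, minus pre-stress baseline. We estimate that these will fall 6–8 hours after MPA arrives.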